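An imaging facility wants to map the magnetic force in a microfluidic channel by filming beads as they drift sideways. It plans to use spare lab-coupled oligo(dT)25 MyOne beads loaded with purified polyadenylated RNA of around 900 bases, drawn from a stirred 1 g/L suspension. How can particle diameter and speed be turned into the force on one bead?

Size and film the beads in high-salt SDS lysis/binding buffer, probe-sonicating after storage and before each test. Away from walls, magnetic force balances drag, so F = 3πηdv, with buffer viscosity η, diameter d and drift speed v. Force grows with magnetic volume while drag grows only with diameter, so clumps move faster and inflate the apparent force per bead. In deionized water these beads cluster to several micrometres within minutes despite stirring, whereas stirred buffer keeps them single. Calculate F from the diameter and speed measured in buffer.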